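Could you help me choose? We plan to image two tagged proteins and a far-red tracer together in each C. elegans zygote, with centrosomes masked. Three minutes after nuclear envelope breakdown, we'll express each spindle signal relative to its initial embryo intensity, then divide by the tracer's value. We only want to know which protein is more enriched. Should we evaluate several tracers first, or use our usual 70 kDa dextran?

You're dividing by something assumed to be passive, and a reference that concentrates alongside its target makes the target look weaker. Dextran does gather in the spindle region of these embryos after breakdown, for unknown reasons. Both corrected values will therefore be low, which could mislead someone asking whether either protein is enriched at all.

To upset a ranking, though, the error would have to differ between the proteins. Yours share an embryo, a region and a time point, so both are divided by exactly the same number. Whichever was higher before division stays higher, by the same factor.

Use your usual dextran. Take the ratio of the two proteins' values within each embryo, summarise those ratios across embryos, and report the result as one protein's enrichment relative to the other's.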